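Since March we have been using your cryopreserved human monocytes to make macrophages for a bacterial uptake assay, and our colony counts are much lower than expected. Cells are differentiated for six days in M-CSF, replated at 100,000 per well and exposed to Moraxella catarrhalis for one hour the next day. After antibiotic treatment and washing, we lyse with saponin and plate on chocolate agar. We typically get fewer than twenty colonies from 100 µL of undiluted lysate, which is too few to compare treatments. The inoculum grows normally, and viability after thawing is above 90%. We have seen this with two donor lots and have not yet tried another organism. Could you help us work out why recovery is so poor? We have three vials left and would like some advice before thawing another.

Our best guess is that the macrophages are killing the Moraxella before you harvest, although losses during processing could look identical. We suggest checking these possibilities, doing the bacteria-only tests in step 2 before thawing.

1. Intracellular killing may be outpacing your assay. Try 15, 30 and 60 minutes of uptake, followed by the shortest antibiotic treatment that clears cell-free wells. Higher early counts would support this.

2. Saponin or residual antibiotic may be reducing recovery. Incubate a few hundred CFU in your saponin, a mock final wash and buffer alone for your usual processing time, then plate. If counts fall, shorten or dilute the saponin treatment, or add washes, as appropriate.

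3. Uptake may be low. Disperse clumps, compare MOIs of 10 and 50, and spin at 300 × g for five minutes. Heat-inactivate any serum, and remove penicillin/streptomycin from differentiation onward, since cells can retain antibiotic.

4. Macrophages may be detaching after replating. Count them just before lysis, and differentiate directly in the assay plate if losses are substantial.

Use one vial for this pilot, including E. coli K-12 as a positive control, and pellet and plate the entire lysate. Add wells for inside/outside staining, too. Plentiful internal bacteria with few colonies would point to killing and make microscopy your better uptake readout.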